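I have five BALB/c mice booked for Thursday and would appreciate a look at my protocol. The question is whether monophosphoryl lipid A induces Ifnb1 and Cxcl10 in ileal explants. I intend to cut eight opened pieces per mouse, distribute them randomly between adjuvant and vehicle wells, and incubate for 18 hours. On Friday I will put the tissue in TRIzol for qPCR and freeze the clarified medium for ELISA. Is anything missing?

The pellet you would discard when clarifying the medium may be your most informative RNA sample. It contains villi released overnight, which can respond even when the leftover tissue appears unchanged.

On Thursday, separate pieces bearing Peyer's patches from the rest, then randomize within each category and mouse. Patch-bearing pieces can yield more responsive villi, so an imbalance could distort your treatment effect.

On Friday, set the plates on ice and take out the explants. Using wide-bore tips, gather each well's medium together with cold PBS washes of its explant and the plastic. Spin at roughly 500 × g for five minutes at 4 °C. Freeze the supernatant for ELISA, add TRIzol to the pellet straight away, and homogenize the explant in a second tube.

Those spin settings are provisional, so look for leftover fragments in the supernatant and extend the spin if necessary. Also check whether adjuvant changes pellet RNA quantity or quality.

Compute paired 2^−ΔΔCq values for each fraction and category, with five biological replicates. Assay both fractions, since different stimuli activate different compartments.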